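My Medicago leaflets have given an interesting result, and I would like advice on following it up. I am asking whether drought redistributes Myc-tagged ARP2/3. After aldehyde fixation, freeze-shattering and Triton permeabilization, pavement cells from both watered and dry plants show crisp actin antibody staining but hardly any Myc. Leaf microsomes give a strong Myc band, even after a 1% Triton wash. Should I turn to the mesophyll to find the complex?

Crisp actin in Myc-negative cells shows that antibodies got in, so suspect that ARP2/3 got out. Surviving Triton in microsomes does not guarantee retention after aldehyde fixation. Before changing tissue or gambling on saponin, tether it with the crosslinker MBS.

1. Mix 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton, pH 6.9, free of Tris, glycine and thiols.
2. Add 400 µM MBS freshly from dry DMSO, and bathe leaflets for 20 minutes at room temperature.
3. Fix for an hour in that buffer with 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde.
4. Wash in buffer twice for 10 minutes, then freeze-shatter.
5. Permeabilize for an hour in PBS with 0.1% Triton, which the tethered complex tolerates.
6. Use PBS with 0.05% Triton and 50 mM glycine for two five-minute rinses and overnight primary incubation at 4°C.

Experience with this remedy is limited. Verify it against MBS-free and untagged leaflets under identical imaging conditions before interpreting any drought effect.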